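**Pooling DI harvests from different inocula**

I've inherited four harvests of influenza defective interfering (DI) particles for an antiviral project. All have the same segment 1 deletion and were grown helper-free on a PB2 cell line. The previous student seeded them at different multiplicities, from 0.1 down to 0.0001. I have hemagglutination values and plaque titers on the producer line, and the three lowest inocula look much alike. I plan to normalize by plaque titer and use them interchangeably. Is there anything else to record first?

**Best answer**

Keep them separate until you have measured interference. Equal titers can hide a more than tenfold gap in suppression.

The producer line covers the job of segment 1, leaving the DI segment optional. A particle without it can make a plaque and agglutinate red cells, but has no DI RNA to compete with wild-type virus. When the inoculum is tiny, such particles mostly infect alone and breed more of their kind. With a larger inoculum, a co-infecting particle tends to resupply the segment. Your 0.0001 harvest is therefore the likeliest to be overrated.

Here is how I would sort them out.

1. Check that your tenfold series was harvested at each culture's own plaque peak. Late harvests lose activity, so repeat any that were mistimed.
2. Run RT-qPCR on released particles for the DI junction, with one primer spanning it, and for essential segments 5 and 8.
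3. Work out DI ÷ [(segment 5 + segment 8) ÷ 2]. A lower value with matching references points to missing DI segments. Repeat the measurements, as scatter of 40–50% is possible in both qPCR and plaque assays.
4. Look for additional deletions in all eight segments by RT-PCR. A tidy gel does not rule out particles with a segment absent.
5. Compare the harvests in non-complementing cells against an untreated challenge control. Include a light challenge, around 0.01, because one near 10 can flatten the differences. Read plaques on non-complementing cells; hemagglutination would also pick up defective progeny.
6. Rank by suppression, backed by both RNA and titer. The 0.1 harvest may have plenty of DI RNA and still underperform. Requalify after any new seed or change of scale.

For future runs, 0.01 is a sensible first guess, though it is not clearly better than 0.001. Support is limited to one system, with the incomplete particles inferred rather than seen, so confirm your ranking with fresh batches. If animal work follows, remember that MDCK cultures with trypsin reveal little about protection through interferon.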